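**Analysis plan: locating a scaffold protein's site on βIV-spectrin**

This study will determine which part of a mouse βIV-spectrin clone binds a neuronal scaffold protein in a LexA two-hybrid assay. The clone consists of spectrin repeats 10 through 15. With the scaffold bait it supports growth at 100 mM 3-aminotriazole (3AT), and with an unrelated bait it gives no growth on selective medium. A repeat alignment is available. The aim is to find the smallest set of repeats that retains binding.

**Rationale.** Cutting only between domains causes false negatives when a retained domain carries an element that suppresses binding. At the β-spectrin N-terminus, the first helix of the second calponin-homology domain can do this, so a prey must lose that helix as well as the first domain to reveal some interactions. The present clone contains only repeats and already interacts strongly. There is no suppressed signal to recover, and we will use ordinary domain boundaries to preserve folding.

**Procedure.**

1. We will assign repeat boundaries from the alignment and clone five overlapping pairs: 10–11, 11–12, 12–13, 13–14 and 14–15. Every junction will thus be intact in one prey.
2. We will sequence each insert and transform it with the scaffold bait, the unrelated bait and empty bait vector. The parent clone will be the positive control, and scaffold bait with empty prey vector will define background.
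3. Equal cell numbers from three independent transformants will be spotted on histidine-free medium containing 0, 1, 2, 5, 10, 25, 50, 100 and 200 mM 3AT. A plate with histidine will confirm viability.
4. All plates will be read on the same day. Each prey's score will be the highest concentration allowing growth above background, interpreted as a rank and not as an affinity.
5. Weak and negative preys will be immunoblotted. Any that are not expressed will be recorded as uninformative.
6. Positive pairs will be divided into single whole repeats and retested. If no pair is positive, we will test overlapping sets of three, and longer sets if needed.

**Interpretation.** We will report the shortest specific positive as sufficient for binding in yeast. The overlap among positives, from the largest start to the smallest end, will be called sufficient only if it binds alone. Association in neurons will be assessed separately.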